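A cup of recovery gel looks like a reasonable meal for an early-weaned mouse pup. Yet pups separated from their mothers and fed only gel become light and high in stress hormone, while those on moistened chow stay near normal. Malnutrition is a possible reason.

Similarly, cultured retinal cells under red light raise their nitric oxide signal in buffer containing pyruvate, but not in bare buffer, possibly through effects on respiration. Each outcome depends on provisions that seemed incidental.

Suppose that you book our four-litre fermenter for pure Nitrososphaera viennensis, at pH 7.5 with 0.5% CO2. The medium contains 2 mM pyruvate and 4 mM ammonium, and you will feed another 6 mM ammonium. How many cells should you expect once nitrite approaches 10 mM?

Feeding raises the workload without renewing the rest of the medium, so a background ingredient can cap output. Your medium is the gel or bare buffer, and lost growth is the cost. Here, however, pyruvate serves as an expendable peroxide scavenger, needed in proportion to the ammonia oxidized.

Expect about 7 × 10¹¹ cells, although nitrite will suggest around 1.2 × 10¹². Numbers level off near 6 mM nitrite while oxidation continues, probably because pyruvate is depleted. We advise keeping pyruvate at no less than half the cumulative ammonium, so add 3 mM with your feed. Count cells late in the run, and don't wait for nitrite to stall.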